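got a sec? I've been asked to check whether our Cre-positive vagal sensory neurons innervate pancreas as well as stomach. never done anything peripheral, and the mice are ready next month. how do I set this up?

Sure. I'd inject a Cre-dependent AAV into the nodose ganglia and look for fibers in both organs. A reporter cross could also label spinal, enteric or pancreatic cells, leaving the source unclear, and may be too faint to show thin fibers.

- This month, confirm protocol approval, order AAV9-CAG-FLEX-tdTomato, and practice with someone who knows nodose surgery, since that's the hard part.
- Inject about 150 to 200 nL per ganglion at around 10^13 vg/mL through a glass pipette, with Fast Green to show leaks. Cover both sides, as their targets differ. Plan on six mice plus a Cre-negative control.
- Wait four to six weeks, perfuse, and collect ganglia, brainstem, stomach and pancreas. Take the pancreas first because it degrades quickly, keeping the duodenum attached for orientation. Postfix overnight in 4% paraformaldehyde.
- Stain with anti-RFP, using stomach muscle whole mounts and cleared pancreas or 100 to 200 µm sections. Add insulin and PGP9.5 to locate islets and intrapancreatic ganglia.

Check the nodose first, then use the stomach to confirm that the label reached peripheral axons. Pancreatic fibers are sparse and could be missed even when the stomach is bright, so sample head to tail and look for branching endings. If you find none, report "not detected" along with how well the ganglia were labeled.

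If the surgery isn't feasible, or you need to know whether individual neurons supply both organs, inject a different color of cholera toxin B into each. Examine the nodose after five to seven days with Cre RNAscope, watching for tracer leakage, which causes false double labeling.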